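Does a drug's effect measure its target's contribution? S0859 inhibits bicarbonate transporters, but at a working dose it can also abolish responses to GABA at inhibitory GABA-A receptors. Altered network activity may reflect either action. Whenever two sensitive processes share a readout, comparing treated with untreated merges them.

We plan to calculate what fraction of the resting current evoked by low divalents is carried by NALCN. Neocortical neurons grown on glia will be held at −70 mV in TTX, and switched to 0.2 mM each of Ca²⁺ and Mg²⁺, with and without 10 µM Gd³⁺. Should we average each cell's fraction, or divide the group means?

Both calculations take their numerator from a single drug, so both absorb its other effects.

| Role | Transport study | Our plan |
|---|---|---|
| Drug | S0859 | Gd³⁺ |
| Target | Transporters | NALCN |
| Also blocked | GABA-A receptors | Probably an outward current recruited by low divalents |

Inward and outward currents cancel, so NALCN's current will tend to look too small, and the total response in the denominator may be near zero or even reversed. Unlike the receptors, the outward current is unidentified, so we avoid it by voltage.

Estimate NALCN's current in picoamperes instead of either fraction. Record the Gd³⁺-sensitive gain from −100 to −50 mV, take the apparently cleanest value, at −100 mV, and multiply by the driving-force ratio, 0.7. Report this beside the net current at rest, as an approximation that NALCN may exceed. It assumes constant conductance, and would be too low if hyperpolarization reduces NALCN conductance here as it can in cell lines.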